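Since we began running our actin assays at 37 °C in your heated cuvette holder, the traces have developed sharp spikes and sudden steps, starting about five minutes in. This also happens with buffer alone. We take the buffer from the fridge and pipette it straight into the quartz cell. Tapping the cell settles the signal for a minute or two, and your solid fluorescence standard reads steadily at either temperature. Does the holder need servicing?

The holder is very unlikely to need servicing. This sounds like air bubbles: cold buffer holds more dissolved gas, which comes out on the cell walls as it warms. Bubbles growing and detaching cause spikes and steps, and tapping clears them briefly. The steady solid standard suggests that the holder and optics are fine.

Warm the buffer to 37 °C in a loosely capped container, then degas it under vacuum for 10 to 15 minutes. Keep it warm and pipette it gently down the wall of a prewarmed cell. Without a vacuum, an hour or more at 37 °C with occasional swirling is often enough. Keep the actin stock on ice and add it after degassing, mixing without expelling air from the tip.

To confirm, run cold buffer and warmed, degassed buffer for 20 minutes each, then inspect the cell with a torch. Only the cold sample should show bubbles and spikes. If both do, clean the cell with cuvette detergent and rinse well, since residue gives bubbles somewhere to form, and filter the buffer at 0.22 µm to remove dust. If that fails, send us both traces.

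Prewarming may also shorten your half-times, because the earlier reactions spent their first few minutes below 37 °C.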